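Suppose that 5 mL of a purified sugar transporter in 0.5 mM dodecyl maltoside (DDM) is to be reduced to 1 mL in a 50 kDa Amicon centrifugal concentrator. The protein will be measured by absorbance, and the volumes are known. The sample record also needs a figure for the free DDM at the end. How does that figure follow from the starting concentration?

A concentrator can keep any fraction of a detergent, and comparing micelle mass with the cutoff will not tell you which.

Start with volume nV at concentration C0 and finish with volume V at concentration C. Free passage leaves an amount C0V. Complete retention leaves an extra (n − 1)C0V. If a fraction cf of that extra remains, dividing by V gives

C = C0[1 + cf(n − 1)], so cf = (C − C0)/[(n − 1)C0].

To find cf, spin buffer alone in the same device at your starting concentration, fold concentration and temperature. Assay feed and retentate by proton NMR against 1 mM DSS, using the one-proton signal at 5.34 ppm, comparing integrals per proton and correcting for dilution.

Expect protein-free DDM roughly to triple here, giving cf near 0.5 and C near 1.5 mM. The two extremes would predict 0.5 and 2.5 mM.

The assumed step is that cf carries over to the protein sample, so confirm it once, allowing for bound detergent. A 50 kDa polyethersulfone Vivaspin passes this buffer freely, so switch to it if it retains the transporter, and record a figure based on the assay.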